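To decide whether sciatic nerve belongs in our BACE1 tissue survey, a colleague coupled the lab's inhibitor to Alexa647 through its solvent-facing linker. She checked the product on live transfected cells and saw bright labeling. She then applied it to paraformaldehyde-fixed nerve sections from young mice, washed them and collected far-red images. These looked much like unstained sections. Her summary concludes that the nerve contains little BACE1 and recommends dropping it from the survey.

These images cannot justify dropping the nerve, because nothing shows that the reagent binds in fixed tissue. Alexa647 is about the size of the inhibitor and participates as part of the ligand, exposed linker or not. Such a conjugate can be some hundred times less potent than its Alexa488 counterpart, staining live overexpressing cells while missing fixed or endogenous enzyme. Low autofluorescence cannot make up for absent binding.

The quickest check is to fix the transfected cells as the nerve was fixed and stain them beside unfixed ones. Loss of signal would point to the probe and preparation.

The main repair is to remake the probe with Alexa488 and measure both conjugates against the parent in a single assay, with probe-only wells. That measurement matters because the case for sulfonated rhodamines rests on very few compounds.

She should then stain nerve alongside identically fixed hippocampus as a positive control, using knockout tissue and pretreatment with about 2 µM unlabeled inhibitor to define background. A blank nerve becomes informative only when the positive tissue shows specific staining.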